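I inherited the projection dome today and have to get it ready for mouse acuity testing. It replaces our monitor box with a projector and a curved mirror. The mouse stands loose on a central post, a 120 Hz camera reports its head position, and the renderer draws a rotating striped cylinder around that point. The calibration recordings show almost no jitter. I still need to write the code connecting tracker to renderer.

Every shift of the cylinder is itself a stimulus, because stripes expand on one side as if something were approaching. Fast following can therefore startle the mouse, whose jerk shifts the cylinder again. Despite the clean tracking, I will average the center over about 80 frames, or 0.7 seconds, leaving rotation and scored angles untouched. That duration is provisional and the evidence is qualitative. Since recordings cannot react, I will log live mice, lengthen the window until alternating shifts and jerks disappear, and then hold it fixed.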